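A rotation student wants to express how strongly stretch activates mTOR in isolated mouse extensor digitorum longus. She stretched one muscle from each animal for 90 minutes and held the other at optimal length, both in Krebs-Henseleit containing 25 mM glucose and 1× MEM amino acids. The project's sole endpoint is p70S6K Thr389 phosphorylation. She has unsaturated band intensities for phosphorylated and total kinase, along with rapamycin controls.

Keep the buffer and calculate the ordinary paired fold change. The phospho band, P, scales with kinase amount times the fraction phosphorylated, while the total band, T, scales with amount alone. Thus P/T tracks that fraction, and stretched P/T divided by resting P/T gives each animal's response. Check that rapamycin abolishes it.

High-glucose DMEM becomes important when measuring protein synthesis, whose rise can go undetected in supplemented Krebs-Henseleit despite active mTOR. Her question ends at phosphorylation, which this buffer supports, so the existing samples answer it.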